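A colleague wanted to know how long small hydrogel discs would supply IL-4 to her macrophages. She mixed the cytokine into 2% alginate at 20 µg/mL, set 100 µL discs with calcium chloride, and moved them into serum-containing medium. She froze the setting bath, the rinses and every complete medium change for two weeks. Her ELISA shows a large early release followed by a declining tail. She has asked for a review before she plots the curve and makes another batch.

Keep mixing the IL-4 in before gelation, and analyse the curve as planned. Take the starting load as the mass added minus the mass found in the setting bath and rinses. Multiply each sample's concentration by its collected volume, add these masses over time, and divide by the starting load. To decide how long a disc is useful, find the last interval in which the concentration met the macrophages' needs.

Adding a cytokine before gelation becomes a serious problem when a dilute protein sits through a radical cure, as in PEG diacrylate exposed to ultraviolet light with a photoinitiator. Radicals probably damage or tether a limited amount of protein, and at tens of micrograms per millilitre that can be nearly the whole dose. Such gels are best cured empty, washed and loaded by soaking.

Her concentration is in that range, but her discs were set with calcium ions, which bridge alginate chains without generating radicals. There is therefore no reason to add a separate loading stage. An early burst and a tail are ordinary for this material, and the next batch can go ahead.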